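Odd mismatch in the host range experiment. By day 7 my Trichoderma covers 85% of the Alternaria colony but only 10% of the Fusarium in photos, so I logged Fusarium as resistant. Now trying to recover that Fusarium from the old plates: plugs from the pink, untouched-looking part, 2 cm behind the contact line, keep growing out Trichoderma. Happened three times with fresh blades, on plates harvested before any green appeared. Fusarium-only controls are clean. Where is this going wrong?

Most likely your isolations are right and the photo score is misleading. Trichoderma can enter a Fusarium colony underneath, along the agar, while growing over the top of Alternaria, so photos can understate colonisation more on one host. Its hyphae are colourless, and the Fusarium pigment stays put regardless. Fresh blades, clean controls and sampling before greening all make stray spores unlikely. I'd change "resistant" to "10% visible overgrowth, Trichoderma recovered 2 cm behind contact".

To confirm it, take plugs every 5 mm from the contact line on fresh pairings, working from the far edge inwards. Plate them on both PDA and a Fusarium-selective medium such as Komada or Nash-Snyder, with each fungus alone as a control. Continuous Trichoderma recovery from the front indicates invasion, whereas scattered positives suggest spores. The route may differ with your strains, so check vertical sections for buried growth, ideally with labelled Trichoderma. Look for coiling in a stained mount too.

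The Fusarium may well be alive and simply outrun on your recovery plates. Growth on selective medium would show that, while repeated failure would suggest it has been killed. To get it back, use your stock or clean controls. If you need that particular culture, streak conidia from the far edge on selective medium and subculture single germlings. Avoid benomyl, which inhibits both fungi.

Before ranking the hosts, harvest each whole pathogen colony, including the layer against the agar, and measure Trichoderma DNA copies per colony by absolute qPCR with specific primers. Run the same plug test on Alternaria too, since neither cover nor DNA tells you how much is dead.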